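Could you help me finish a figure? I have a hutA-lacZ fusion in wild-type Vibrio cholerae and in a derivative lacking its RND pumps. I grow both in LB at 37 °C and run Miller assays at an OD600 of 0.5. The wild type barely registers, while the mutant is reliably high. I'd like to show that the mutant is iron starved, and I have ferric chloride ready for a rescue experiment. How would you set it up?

I would postpone the rescue, because iron should lower your signal whether or not the cells are starved. Efflux loss activates the Cpx envelope stress response, apparently through retained vibriobactin, and CpxR induces hutA. Adding iron turns Cpx off, as does deleting the siderophore synthesis gene vibF. Your low baseline and good reproducibility cannot identify the regulator either.

1. Delete cpxR from both strains, giving you four in all.
2. Assay hutA, irgA, tonB1 and vibF fusions in all four under your present conditions. Include a cpxP fusion to follow Cpx activity.
3. For each fusion, divide the efflux mutant's activity by that of its matched parent, with and without CpxR.
4. Confirm that the Fur reporters respond, even without CpxR, using about 130 µM dipyridyl for an hour, with and without equimolar iron.

I expect hutA to be the only Fur target raised, and its ratio to approach one without CpxR. In that case, your legend should report Cpx-dependent expression and no evidence of iron limitation in mid-log LB cultures. Claim Fur derepression only if several targets stay elevated without CpxR.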